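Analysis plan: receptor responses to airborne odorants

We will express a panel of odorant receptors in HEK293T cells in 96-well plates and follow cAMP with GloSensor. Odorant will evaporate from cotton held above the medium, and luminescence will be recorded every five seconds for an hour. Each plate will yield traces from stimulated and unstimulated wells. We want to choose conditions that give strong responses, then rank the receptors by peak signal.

All receptor comparisons will use one medium volume, initially 50 µL per well. We will not draw off medium to speed vapor delivery. Although that shortens the diffusion path, it weakens the response, and going down to 20 µL can cost about two thirds of the peak. Unequal volumes could therefore reorder the ranking.

Evidence for this starting point covers few receptors, and the optimum may be higher. We will check it in 10 µL steps, continuing above 50 µL while the cotton stays clear of the liquid.

For each volume V and time t, we will calculate D(V, t) as stimulated minus unstimulated luminescence at that same volume. The normalized response will be 100 × D(V, t) / peak D(50 µL). Peaks will be compared across at least three independent experiments. We will also report baselines, since dim wells can inflate fold changes.

Parallel wells will receive forskolin directly in the medium at one final concentration. If their response also declines at low volume, we will suspect the cells or reporter rather than delivery.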